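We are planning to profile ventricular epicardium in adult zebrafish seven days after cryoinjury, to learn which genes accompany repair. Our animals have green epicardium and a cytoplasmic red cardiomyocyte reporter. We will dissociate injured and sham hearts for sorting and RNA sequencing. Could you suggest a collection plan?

Let microscopy choose your gate. In larvae with a membrane-bound muscle reporter, some ventricular epicardial cells appear double positive, so the usual exclusion sacrifices them. That is not established for adults or cytoplasmic reporters, so first inspect undissociated injured and sham hearts confocally on day seven.

Where epicardium shows no red and two-colour singlets are uncommon, collect green-only cells. Should ventricular epicardium show red in either group, include double-positive singlets in both, and screen for gross muscle carryover by comparing epicardial and sarcomeric genes with a red-only fraction.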